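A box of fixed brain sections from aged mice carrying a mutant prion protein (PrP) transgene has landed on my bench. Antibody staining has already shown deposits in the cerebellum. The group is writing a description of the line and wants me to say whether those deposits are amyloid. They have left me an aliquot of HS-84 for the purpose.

Real PrP amyloid does not always light up with HS-84. Human F198S cerebellar cores can stay dark despite being thioflavin S-positive, while a halo, probably amyloid-β (Aβ), glows. Those observations are few, and I cannot assume either outcome in mice. HS-84 alone could thus mislead me in both directions.

I will identify cores on adjoining sections with thioflavin S and a mid-region PrP antibody, then examine HS-84 in those same cores beside a known positive control. Any halo gets Aβ double labelling. Cores positive for thioflavin S and PrP count as amyloid, whatever HS-84 shows.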